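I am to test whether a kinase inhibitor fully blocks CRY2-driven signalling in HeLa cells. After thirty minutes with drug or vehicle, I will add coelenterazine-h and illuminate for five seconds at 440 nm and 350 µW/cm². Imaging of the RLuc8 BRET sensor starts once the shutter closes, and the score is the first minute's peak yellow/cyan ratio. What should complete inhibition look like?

The obvious worry is lamp light leaking into the images, but the shutter will already be closed. What holds my attention is that the source of my signal gets treated along with the pathway. A treatment can change a reporter's output without changing the quantity it stands for. Coating fluorescein-labelled silica with the polymer PEG-PEI does this, possibly by acidifying the dye's surroundings, so the same number of particles looks like far fewer.

For me, the flash is the coating and the luciferase reaction is the dye. If the flash preferentially reduces cyan, my ratio goes up even with the kinase silenced. I would call a complete inhibitor partial, or invent a drug-resistant branch of the pathway.

With this reporter, that is what I should expect. Five seconds of 440 nm light at this strength suppresses RLuc8/coelenterazine-h emission and raises the ratio, with recovery within about two minutes. Excited substrate may be responsible, though that is unproven. My whole scoring window lies inside the disturbance.

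I will switch to one 100 ms pulse of narrow-band 490 nm light, beginning at 55 µW/cm², and confirm recruitment using red-tagged CRY2. Cells with sensor and substrate but no CRY2 will get an identical pulse. Their trace should be flat, and complete inhibition should match it.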